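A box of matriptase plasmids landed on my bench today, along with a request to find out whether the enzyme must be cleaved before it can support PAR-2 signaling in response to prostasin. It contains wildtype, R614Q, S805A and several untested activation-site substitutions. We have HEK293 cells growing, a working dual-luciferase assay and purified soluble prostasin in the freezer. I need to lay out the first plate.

My first thought was to thaw the protein, but that would be a mistake. Wildtype would respond, R614Q would sit at baseline, and I would wrongly declare cleavage essential. Matching expression levels would give me no warning. R614Q signals roughly normally when the same cells make active prostasin with its membrane anchor.

So I need the full-length prostasin plasmid. Per well of a 24-well plate, I will use 100 ng each of that, matriptase, HAI-1 and PAR-2, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla. Every variant also gets parallel wells with S238A prostasin or empty vector instead. After medium changes at 18 and 48 hours and overnight starvation, I will express firefly/Renilla relative to no-matriptase wells with matching prostasin.

R614Q must light up and S805A must stay quiet before I judge the untested mutants. The evidence for the format difference covers only one mutant, so I can check the others with both formats side by side. Even a positive result will not tell me which protease cuts PAR-2.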